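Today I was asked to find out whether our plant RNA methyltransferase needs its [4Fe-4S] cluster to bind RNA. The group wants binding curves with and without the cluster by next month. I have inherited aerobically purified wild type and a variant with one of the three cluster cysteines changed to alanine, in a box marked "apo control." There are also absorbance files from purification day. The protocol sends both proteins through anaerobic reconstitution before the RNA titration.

The whole comparison depends on that label being true at the moment I add RNA. With two cysteines left, the variant might refill during reconstitution, reaching almost normal absorbance and perhaps two-thirds of normal turnover. I would then be comparing two cluster-bearing proteins, and matching curves would wrongly suggest that the cluster is dispensable.

I will first divide the variant's A410/A280 by the wild type's in the old files, provided their air exposure matched. Then I will reconstitute both identically, desalt, and repeat the calculation at equal concentrations. A ratio that climbs toward one disqualifies this control.

Meanwhile I will order the other singles, all the doubles and the triple, and look for stepwise loss of cluster and activity. The triple becomes my control only if it stays folded and shows little iron and sulfide after the same reconstitution. Misfolding could weaken RNA binding by itself.

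Refilling is documented for few proteins, so ours may not do it. The binding curves can wait until I know.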